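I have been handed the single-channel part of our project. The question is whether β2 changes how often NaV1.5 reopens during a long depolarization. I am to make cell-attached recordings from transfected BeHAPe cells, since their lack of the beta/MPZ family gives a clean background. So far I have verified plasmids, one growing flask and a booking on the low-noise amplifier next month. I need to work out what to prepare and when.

Resolving single openings demands an excellent seal, so membrane condition comes first. These cells bleb when given fresh medium or sheared, which rules out my usual HEK293 resuspension and trituration. Adding β2 won't rescue them.

1. Today I start conditioned medium, since it takes over a week. I grow cells to confluence in IMDM with 10% serum, leave them another week, filter the medium at 0.22 µm and keep it at 4°C. Younger medium is untested.
2. Meanwhile I sort the larger diploid cells by forward and side scatter, avoiding Hoechst, which is toxic to them.
3. I reverse-transfect with a GFP tracer, expecting roughly 30% green cells.
4. After 24 hours I detach them with Versene, then wash and resuspend in conditioned medium.
5. Straight away I put them through 10 µm nylon mesh and pipette as little as possible. Our 40 µm strainers would pass clusters.
6. I seed several 35 mm tissue-culture plastic dishes at different low densities, still in conditioned medium. Coverslips would need a pilot.
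7. I record 12–16 hours later, 24 at most, and within 36–48 hours of transfection.
8. I switch only one dish to bath solution at a time and allow about 30 minutes for everything, which may mean one patch.
9. I pick smooth, isolated cells of similar brightness. Having selected on expression, I cannot infer trafficking from channel counts. The whole-cell limits on capacitance and access resistance don't apply to my configuration.

If blebs are everywhere, I will check medium, pipetting and bath time first. This is a partial remedy, based on one laboratory's qualitative experience with whole-cell work. Conditioned medium and low shear are best supported, while Versene and overnight recovery have no reported comparison with alternatives. I'll run a practice day to learn my seal rate before promising any numbers.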